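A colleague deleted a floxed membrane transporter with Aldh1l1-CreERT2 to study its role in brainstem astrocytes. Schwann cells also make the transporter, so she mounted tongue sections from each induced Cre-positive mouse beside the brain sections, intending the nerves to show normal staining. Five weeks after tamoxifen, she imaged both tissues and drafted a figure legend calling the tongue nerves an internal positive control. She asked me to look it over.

The control needs replacing, because those nerves will probably have lost some transporter too. Despite the line's reputation as an astrocyte driver, Aldh1l1 is detected in S100-positive Schwann cells of the tongue, and the driver can lower a floxed protein in tongue nerves. She could mistake a real deletion for a poor staining run.

Her reference should be tamoxifen-treated Cre-negative littermates, processed in the same batch. She should outline bundles with an independent nerve marker so that dim ones still count, measure background-subtracted transporter intensity in the S100-positive area, and compare one average per mouse. Some signal may remain in axons, vessels and unrecombined glia.

She should also co-stain her tongues for Aldh1l1 and S100 and, if possible, count the SOX10-positive nerve cells that activate a Cre reporter. This matters because the evidence covers only one floxed protein, with marker overlap shown in tumor-bearing tissue. The size of any loss in her healthy mice is unknown, and the legend should report what she finds.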